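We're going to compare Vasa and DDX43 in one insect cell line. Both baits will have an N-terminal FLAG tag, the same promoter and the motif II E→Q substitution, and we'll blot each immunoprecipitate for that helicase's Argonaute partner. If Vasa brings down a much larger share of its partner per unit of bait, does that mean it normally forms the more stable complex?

Best answer: You're treating an identical edit in two proteins as an identical treatment. Yet each enzyme couples catalysis to partner binding in its own way, so one edit can shift two relatives in opposite directions. The gap between them then partly measures the edit.

That happens with this pair. E→Q traps Vasa complexes, raising their recovery. It lowers DDX43's recovery of Argonaute, although that mutant looks like a trap in other respects, with little hydrolysis and a firm hold on RNA in ATP. Both effects favor Vasa, so you could see your result even if the normal complexes were equally stable.

Compare the full-length wild types. To catch their brief interactions, try lysing and washing with 1 mM EDTA, omitting magnesium and ATP, which may stop turnover from releasing partners. For each helicase, also run 5 mM magnesium acetate alone and with ATP or AMP-PNP, because nucleotide might support one complex and dissolve the other. Normalize to recovered bait, include a negative control, and report any ranking as recovery in a stated buffer.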